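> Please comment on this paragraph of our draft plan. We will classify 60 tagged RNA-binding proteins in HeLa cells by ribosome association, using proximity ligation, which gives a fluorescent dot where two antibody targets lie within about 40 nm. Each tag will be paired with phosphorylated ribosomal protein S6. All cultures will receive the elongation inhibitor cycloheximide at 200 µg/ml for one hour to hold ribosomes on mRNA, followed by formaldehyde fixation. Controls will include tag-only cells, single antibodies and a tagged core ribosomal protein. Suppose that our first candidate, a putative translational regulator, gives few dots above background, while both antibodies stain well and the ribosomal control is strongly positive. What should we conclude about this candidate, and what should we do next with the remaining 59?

Few dots could mean that the candidate does not associate with ribosomes, or that the procedure hides an association. Failed antibodies or ligation chemistry are unlikely, given the good staining and strong ribosomal control. Loss of the phosphorylated S6 epitope is also unlikely. The control depends on it, and cycloheximide is known to tend to raise S6 phosphorylation. An awkward tag position or a preference for unphosphorylated ribosomes remains possible, but those limit individual negatives without giving a reason to redesign the whole screen.

The pretreatment is different because it affects all 60 proteins. Holding ribosomes on mRNA does not necessarily hold regulators on ribosomes. An hour is many times longer than a typical round of translation. During that time, factors that act at initiation, at termination or on moving ribosomes can dissociate without their binding states being replenished. Signalling changes, short-lived proteins decay, and RNA granules redistribute. Other factors may accumulate on arrested ribosomes, so misleading positives are possible too.

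The controls cannot detect this. A core ribosomal protein remains beside S6 whether translation is running or stopped, and good candidate staining establishes presence without establishing normal binding. The control therefore validates detection while leaving the biological state untested.

Nor is the long arrest evidently needed. Cycloheximide is commonly used to limit runoff during harvesting and lysis, whereas these cells are fixed in place. Formaldehyde is not instantaneous, but adding it directly to growing cultures should disturb associations less than an hour without protein synthesis. Drug-induced loss is a credible risk for a translational regulator, although nothing yet shows that it happened here.

The candidate should be recorded as unresolved, with little detectable proximity to phosphorylated S6 after prolonged arrest. Before processing the other 59, repeat it and the ribosomal control with and without the pretreatment. Recovery of candidate dots without drug would implicate the treatment, while two negatives would support only a lack of detectable proximity. Provided the untreated control stays strong, which is likely, run the remaining screen by direct fixation without cycloheximide.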